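A worm with GFP fused to its developmental protein LIN-28 looks normal and makes the usual amount of protein. The fusion is nevertheless slightly weak. Deleting the gene's repressive elements then fails to cause the defects seen in untagged worms, so those elements seem unnecessary.

The general point is that a labelled molecule can pass checks of quantity and appearance while doing its job badly.

**Apply it**

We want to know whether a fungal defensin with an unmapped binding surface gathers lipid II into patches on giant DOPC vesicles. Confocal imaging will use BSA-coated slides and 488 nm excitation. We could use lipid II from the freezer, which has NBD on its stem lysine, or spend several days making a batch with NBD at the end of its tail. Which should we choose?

The probes place extra bulk on different parts of the target, and bulk beside a contact can weaken it unnoticed.

| Worm | Vesicle |
|---|---|
| GFP on LIN-28 | NBD on the stem |
| Normal protein level | Bright membrane |
| No defect | No patches |
| Elements judged unnecessary | Defensin judged unable to cluster |

The match is imperfect. Development can be scored without a tag, whereas confocal imaging needs one, so you must both move the dye and add another method.

Choose the tail probe. The lysine label can erase visible clustering by ligands that engage the stem, probably through dye interference, and nothing excludes such contact here. Image vesicles containing about 0.4 mol% tail probe against untreated ones. Because a tail dye could disturb some ligands too, confirm by atomic force microscopy with 1 mol% native lipid II, including membranes without it.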